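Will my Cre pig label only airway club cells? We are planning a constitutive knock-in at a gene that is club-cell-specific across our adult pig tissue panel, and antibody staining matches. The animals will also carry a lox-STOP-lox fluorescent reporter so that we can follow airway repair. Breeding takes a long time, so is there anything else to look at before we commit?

Look at pig embryo transcriptomes, one stage at a time, from oocyte through cleavage, blastocyst, attachment and shortly afterward. Recombination is inherited, so a short early burst can color the entire animal. In mice, constitutive BCMA-Cre labels the whole body: its gene, Tnfrsf17, is restricted to adult antibody-secreting cells apart from a flicker at 4 to 8 cells. Neither staining nor a direct reporter reveals that in adults. Early transcripts do not prove recombination, but they favor adult-induced CreERT2. Regardless, check several organs in your first litter against Cre-negative reporter siblings.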